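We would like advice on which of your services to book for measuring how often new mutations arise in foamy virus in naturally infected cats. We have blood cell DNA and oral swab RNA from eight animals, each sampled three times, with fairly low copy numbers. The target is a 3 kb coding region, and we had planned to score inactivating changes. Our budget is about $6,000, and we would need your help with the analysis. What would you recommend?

I would book single-genome amplification with sequencing and analysis, starting with a pilot of about $1,500 on two cats. Endpoint dilution suits low copy numbers, and sequencing the products directly avoids most PCR errors. However, your budget is unlikely to deliver a precise mutation rate from inactivating changes.

Blood DNA holds archived defective proviruses, including ones edited by APOBEC3, so its stops reflect accumulated damage. Oral tissue is where the virus mainly replicates, making swabs the better material. Treat them with DNase and include controls without reverse transcriptase, because foamy virus particles also contain DNA. A control transcript is needed to gauge reverse transcription error.

As a rough planning figure, $6,000 might cover 100 to 150 genomes by Sanger, including analysis. At typical retroviral rates, that would contain only about zero to two new stops from polymerase error. Pooling barcoded products for long-read sequencing could stretch this if the pilot finds enough templates.

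For the analysis, ask first for a screen for APOBEC3 editing, seen as excess G-to-A changes at tryptophan codons in its preferred contexts. If it is present, report hypermutated sequences separately and give the target sites their own rate. Editing can create the same stop independently, so merge those repeats only with evidence of common descent, such as shared mutations outside the hotspots. At the remaining sites, count each repeated stop once per cat across all three dates, since it is probably one inherited mutation.

Ask for counts to be scaled by the opportunities to create a stop, and expect an upper bound on the rate. If the swabs yield too little, spend the remainder on diversity and APOBEC3 editing in blood. Please send any copy numbers and sampling dates with your quote request.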